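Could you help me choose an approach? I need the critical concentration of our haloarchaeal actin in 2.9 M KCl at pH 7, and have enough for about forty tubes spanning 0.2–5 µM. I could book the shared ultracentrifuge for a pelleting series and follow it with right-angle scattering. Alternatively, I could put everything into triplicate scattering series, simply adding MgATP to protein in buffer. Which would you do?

Your second route rests entirely on a detector that needs the product to have a particular physical form. Whenever that is so, product in another form gets counted as none. Electron microscopists meet this when they judge motor binding to microtubules by diffraction, which needs regular order: motors that bind well but wobble look scarce.

For you, the added demand is probably size, with short or unstable filaments scattering too weakly. Three flat series would agree beautifully and persuade you that good protein was inactive.

Take the first route, and modify its scattering step. One haloarchaeal actin pellets with ATP yet gives no scattering signal without a crowding agent, and yours may do the same. Incubate with 2.5 mM MgATP for three hours at 37 °C, spin at about 436,000 × g for 30 minutes, and take the x-intercept of pelleted against total protein. Next, try scattering at 5 µM with and without 17.6% PEG 8000, alongside ADP and protein-free controls. Once only ATP gives a clear signal, read the full series in PEG at three hours. Check that the breakpoint is close to your PEG-free pelleting value, because crowding can shift it.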